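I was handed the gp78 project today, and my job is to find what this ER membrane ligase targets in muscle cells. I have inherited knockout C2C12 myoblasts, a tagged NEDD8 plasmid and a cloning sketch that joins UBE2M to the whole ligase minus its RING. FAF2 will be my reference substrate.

My instinct is to keep the helices because FAF2 sits in the membrane. But that gp78 fusion can be expressed and scarcely label anything, while the small CUE-containing pieces I would have thrown away can tag FAF2. The reason is unsettled, so I need a direct check in myoblasts.

I will fuse UBE2M to CUE alone and to CUE through G2BR, and build the sketched version too. Against unfused gp78, I will compare total NEDD8 conjugates and FAF2 modification. Only a construct that raises both gets instrument time.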